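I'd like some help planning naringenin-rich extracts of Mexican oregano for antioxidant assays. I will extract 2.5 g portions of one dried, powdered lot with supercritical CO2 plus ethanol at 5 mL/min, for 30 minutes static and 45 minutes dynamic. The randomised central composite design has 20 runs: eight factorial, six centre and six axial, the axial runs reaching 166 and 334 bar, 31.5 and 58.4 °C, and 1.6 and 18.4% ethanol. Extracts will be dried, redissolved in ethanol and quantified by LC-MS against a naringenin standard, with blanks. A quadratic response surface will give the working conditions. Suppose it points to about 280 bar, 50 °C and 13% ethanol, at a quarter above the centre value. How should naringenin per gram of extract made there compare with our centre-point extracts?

Your design is centred near 250 bar, 45 °C and 10% ethanol. The proposed point lies about 0.6 coded units out on each axis, so it is comfortably an interpolation. Both settings are well above the roughly 100 bar needed to keep CO2 and ethanol in one phase.

I would first consider whether the solvent saturates or the naringenin runs out. Taking 5 mL/min as total flow, you pass 225 mL, including roughly 23–29 mL of ethanol, through 2.5 g. At a rough few milligrams of naringenin per gram of leaf, that means only about 0.05 mg/mL, which ethanol-modified CO2 should carry. Near-exhaustion could flatten the response, but your runs would already reflect that.

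Extra ethanol also extracts other material, so naringenin recovery could rise while its concentration falls. Erasing the gain would take 25% more extract mass than the model implies. That is unlikely between nearby settings, provided you fit naringenin per gram of extract and dry to constant weight.

Expect about 1.25 times the centre-point naringenin per gram of extract, perhaps slightly less because a selected optimum tends to be optimistic. Confirm it with fresh extractions at 280 bar, 50 °C and 13% ethanol.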